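Does a preparation still represent the tissue it came from? A retina dissected for flat mounting loses some of its rim, where cells are sparse. However carefully the remainder is counted, the total comes out too low and the average density too high.

A chemical separation can be equally partial. Versican from diseased aorta is enriched through the charge on its sugar chains. Cleaved end fragments without chains leave the column early, so the collected fraction understates that end of the protein. Each procedure loses a particular kind of target, and the survivors give a distorted account.

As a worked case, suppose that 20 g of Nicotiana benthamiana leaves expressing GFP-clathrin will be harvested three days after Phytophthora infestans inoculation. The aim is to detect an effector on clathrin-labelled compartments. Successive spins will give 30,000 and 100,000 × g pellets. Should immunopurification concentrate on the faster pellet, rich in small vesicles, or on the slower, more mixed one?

Sedimentation now does the selecting, as position and charge did above. Setting aside the slower pellet removes large compartments, the counterpart of the rim and the early fractions. Any effector travelling in them is missed, and its association with clathrin is understated or denied.

For this host and pathogen, the slower pellet is the productive one. Effectors co-purify well from it and poorly from the faster pellet, even though both contain bait and effector before capture. The probable explanation is gradual uncoating, which leaves clathrin on early endosomes.

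Resuspend the 30,000 × g pellet without detergent and give it first call on the anti-GFP beads. Because no fold advantage is established, capture the faster pellet separately for each new effector. Compare total effector and effector per captured bait, using equal tissue equivalents.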